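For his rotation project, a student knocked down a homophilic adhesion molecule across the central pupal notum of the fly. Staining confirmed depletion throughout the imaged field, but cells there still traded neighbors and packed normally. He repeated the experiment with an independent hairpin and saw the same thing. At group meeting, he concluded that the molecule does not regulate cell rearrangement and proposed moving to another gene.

The second hairpin shares the first one's blind spot, because both deplete all the neighbors together. If rearrangement depends on which junction is stickier, an even reduction may change little.

He should express one hairpin in small, labeled clones and note the knockdown status of each exchanging cell and everything touching the group. He then needs separate tallies for knockdown in cells that part, cells that meet, and cells around them, distinguishing one affected partner from two. Without this sorting, harmless configurations will dilute sensitive ones.

When control exchanges are over, he should count retained junctions, persistent four-way vertices, and abnormal sorting as failures, and divide by the groups scored in each tally. His references are wild-type groups in the same notum and his original broad knockdown.

Extra failures in mixed groups would suggest that imposed differences disturb rearrangement, without establishing that natural differences drive it. This reasoning rests on limited evidence from the eye. If every configuration is well sampled and normal, moving on is reasonable.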